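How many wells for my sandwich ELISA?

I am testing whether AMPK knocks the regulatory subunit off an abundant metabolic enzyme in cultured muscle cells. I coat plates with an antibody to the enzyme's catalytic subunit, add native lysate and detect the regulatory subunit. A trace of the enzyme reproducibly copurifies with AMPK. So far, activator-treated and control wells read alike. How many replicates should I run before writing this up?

Change the capture antibody before adding wells. Your plate samples all the enzyme, so if 1% is on AMPK and half of that loses its partner, the signal falls just 0.5%.

Capture total AMPK, then detect each enzyme subunit and AMPK in parallel wells, using standard curves and IgG blanks. A drop in regulatory/catalytic with steady catalytic/AMPK indicates altered composition in the bound pool. Both subunits dropping together means less binding. Signals may be too faint for plates, so verify with an AMPK bead pulldown from milligrams of lysate.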